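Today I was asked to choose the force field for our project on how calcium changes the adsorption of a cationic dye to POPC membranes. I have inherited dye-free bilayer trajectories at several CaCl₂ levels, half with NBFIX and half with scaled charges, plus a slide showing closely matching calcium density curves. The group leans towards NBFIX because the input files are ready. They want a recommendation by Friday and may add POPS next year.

I should choose by comparing each model's directly bound calcium per lipid with the experimental isotherm. The dye may compete with calcium for lipid oxygens, so I need their occupancy to be right. The slide cannot tell me that. NBFIX pushes calcium out of direct contact while allowing it to stay, hydrated, at much the same depth.

My script will tally ions within 0.325 nm of any phosphate or ester carbonyl oxygen, using periodic distances and never tallying an ion twice in a frame. First I will check that the Ca–O radial distribution minimum falls there in both models. I will divide the time average by all lipids and plot it against bulk calcium, taken as 55.5 M times the ion-to-water ratio farthest from the bilayer. I also need to see frequent unbinding and rebinding.

I expect scaled charges to come slightly under experiment and NBFIX well under, which would outweigh having inputs ready.

POPS would reopen the choice. I would include its carboxylate oxygens and rerun both models, because NBFIX could bind just as strongly or more so.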